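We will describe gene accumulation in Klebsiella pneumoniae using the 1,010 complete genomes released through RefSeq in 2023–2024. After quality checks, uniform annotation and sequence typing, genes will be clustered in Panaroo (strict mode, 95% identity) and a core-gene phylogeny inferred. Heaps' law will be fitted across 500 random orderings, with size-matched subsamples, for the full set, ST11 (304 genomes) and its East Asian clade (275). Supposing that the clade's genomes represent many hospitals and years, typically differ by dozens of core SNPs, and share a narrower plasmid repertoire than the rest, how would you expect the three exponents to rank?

Writing pangenome size as P = kN^γ, a larger γ means that added genomes keep contributing new genes. The full set spans many lineages with different plasmids, prophages and capsule loci, whereas ST11 samples one lineage and its East Asian clade a still narrower part.

Repeated sequencing of local outbreaks could flatten the clade's curve artificially, and size matching would not correct that. However, this would require much of the clade to consist of near-duplicates, typically a handful to roughly twenty SNPs apart and clustered in place and time. Genomes from many hospitals and years, usually dozens of SNPs apart, do not fit that pattern. A few outbreak clusters are unlikely to reorder the curves, and the narrower plasmid repertoire provides a biological reason for slower accumulation.

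The clade supplies 275 of the 304 ST11 genomes, so those two estimates should be close, with the remaining 29 adding some diversity. I expect γ to rank **full set > ST11 > East Asian clade**, with the larger gap between the first two.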